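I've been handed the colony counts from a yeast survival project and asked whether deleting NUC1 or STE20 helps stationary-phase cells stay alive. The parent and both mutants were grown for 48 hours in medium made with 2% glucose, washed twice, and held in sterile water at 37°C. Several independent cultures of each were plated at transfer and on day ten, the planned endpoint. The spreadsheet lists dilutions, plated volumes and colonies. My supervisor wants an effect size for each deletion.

Those gene names and the mention of 2% make me pause. When stationary cells are killed by glucose without other nutrients, 2% can be about ten times what full killing requires, and it can hide substantial protection by these very deletions. For that assay I would find the lowest fully killing dose and compare it with 2%.

But here the sugar was only in the growth medium. The cells were washed and spent the ten days in water. There is no glucose challenge to be excessive, so a glucose titration would answer a different question. I'll do the standard survival analysis.

First, I'll convert colonies to CFU per mL by multiplying by the dilution factor and dividing by the plated volume in mL. Repeat plates from one culture get combined, since the culture is my unit of replication.

Second, I'll look for samples with no colonies. Those are below the detection limit, and I'll carry them as bounds instead of taking the logarithm of zero.

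Third, I'll work out S = day-ten CFU / starting CFU for every culture. Using each culture's own starting count stops unequal inocula from looking like differences in survival.

Fourth, I'll plot log10(S) by strain to inspect the spread, then subtract the parent's mean from each mutant's mean. That estimates log10(S_mutant / S_parent), where a value of one means tenfold better survival.

Fifth, I'll attach 95% confidence intervals, allowing for two comparisons against the same parent. If the cultures were started on different days, I'll include the start day as a block.

Finally, I'll report both effects as survival after ten days in water at 37°C. A narrow interval around zero means little or no benefit under those conditions, while a wide one leaves the question open. I can start on the spreadsheet now.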